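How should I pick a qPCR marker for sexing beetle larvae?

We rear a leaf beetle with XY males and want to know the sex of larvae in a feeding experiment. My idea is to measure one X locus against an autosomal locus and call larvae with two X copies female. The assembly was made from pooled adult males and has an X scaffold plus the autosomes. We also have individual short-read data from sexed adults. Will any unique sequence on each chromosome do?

The natural first move is to take a unique exon from each scaffold and trust its label. With a male-derived assembly, either exon could actually belong to the Y, since long Y segments can be joined into X or an autosome. Your female larvae would then look like failed reactions.

Use the adult reads to vet both loci. Scale each beetle to its autosomal coverage, leave zero-depth bases in, and compute S = 1 − (mean female depth / mean male depth) in windows along the scaffolds. Whole-scaffold values hide local mistakes.

Take your marker from a run of windows near −1, and your reference from an autosomal run near 0. Females should then have a normalised Ct one cycle earlier than males.

Windows above about 0.7, where females have under 30% of male depth, are candidate Y. Verify them by checking that PCR gives a product only in known males. This threshold can miss a quarter or so of Y fragments, so avoid intermediate windows as well. Young sex chromosomes can score near 0, so validate the finished assay on sexed adults.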